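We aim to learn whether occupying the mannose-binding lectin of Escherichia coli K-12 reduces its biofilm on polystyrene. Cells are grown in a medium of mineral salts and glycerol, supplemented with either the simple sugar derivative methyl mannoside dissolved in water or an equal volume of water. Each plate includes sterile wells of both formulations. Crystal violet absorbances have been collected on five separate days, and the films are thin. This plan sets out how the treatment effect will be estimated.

Each culture will be corrected with its matching sterile blank, in the usual way.

That correction needs caution when the additive is a protein. Added protein can retain more dye in sterile wells than in cultures, perhaps by coating plastic that bacteria would otherwise occupy or clear, and subtracting its sterile reading can then produce false inhibition. Here the additive is a small, uncharged, freely soluble sugar in a protein-free medium. It rinses away without leaving a dye-binding coat. The lectin is made by the cells and belongs to the biomass being measured. Both blanks therefore measure ordinary staining of the plate, and matched subtraction is appropriate.

1. We will average replicate wells for each of the four groups on each day, having checked that washing, staining and elution were the same throughout.

2. We will plot the raw values and inspect the sterile wells for contamination or poor rinsing, as routine quality control.

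3. We will verify that untreated cultures read clearly above their blank. Thin films must still provide enough signal for a reduction to be seen.

4. Treated biofilm will be calculated as the mannoside culture minus sterile mannoside medium. Control biofilm will be the water-supplemented culture minus sterile water-supplemented medium.

5. The daily effect will be treated biofilm minus control biofilm. We will test the five effects against zero with a two-sided t test and give their mean and 95% confidence interval. The day is the unit of replication, because wells on one plate share an inoculum.

6. An interval wholly below zero will be read as reduced stained biofilm, and one wholly above zero as an increase. An interval spanning zero will be reported as no detectable change, with its width showing how large an effect remains plausible.

No further background adjustment is planned.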